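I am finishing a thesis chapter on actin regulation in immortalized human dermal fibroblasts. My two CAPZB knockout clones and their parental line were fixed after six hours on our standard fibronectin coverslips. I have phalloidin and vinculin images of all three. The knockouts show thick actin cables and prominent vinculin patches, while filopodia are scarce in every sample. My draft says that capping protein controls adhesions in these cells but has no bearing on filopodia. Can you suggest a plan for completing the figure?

Images like yours can arise when knockout fibroblasts grip fibronectin so strongly that their tendency to form filopodia stays hidden. One proposal is that adhesion and spreading tighten the membrane until filopodia cannot push out, although that explanation remains untested. Your cables and patches are therefore a reason to question the second half of your claim.

Build the figure as a grid of three cell lines by three surfaces, adding uncoated glass and poly-L-lysine, where such knockouts can attach poorly yet sprout many filopodia. Keep seeding sparse and serum matched. Recheck your six-hour time point, choosing the earliest at which every line is attached and parental area has plateaued. Add warm 4% paraformaldehyde carefully for 20 minutes, then repeat both stains.

From unsaturated confocal projections, measure filopodia per cell and length from edge to tip. Plot each clone's difference from the parent on the same surface. If an excess emerges with weaker adhesion, verify outward growth by time-lapse and describe the phenotype as dependent on substrate. If none emerges, report a negative for those three surfaces.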